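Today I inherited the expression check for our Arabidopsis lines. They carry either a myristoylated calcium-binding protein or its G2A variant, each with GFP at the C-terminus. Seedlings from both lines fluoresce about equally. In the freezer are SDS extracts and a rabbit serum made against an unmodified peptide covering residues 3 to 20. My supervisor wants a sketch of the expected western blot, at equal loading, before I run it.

My first impulse is to draw matching bands, since both proteins contain the whole peptide. But myristate just outside an immunogen can leave a polyclonal serum nearly blind, even on a denaturing blot. I will draw a clear G2A band and mark the wild type as possibly much weaker or missing.

Little is known about how many sera behave this way, so I will probe duplicate dilutions with anti-GFP. If GFP signals match while the serum favors G2A, the difference lies in recognition, and I must use GFP to compare expression.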